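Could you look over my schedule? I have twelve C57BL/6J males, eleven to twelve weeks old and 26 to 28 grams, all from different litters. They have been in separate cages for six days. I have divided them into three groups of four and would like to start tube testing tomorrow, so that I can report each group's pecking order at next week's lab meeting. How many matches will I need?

Allow about two weeks, because the most useful step comes before any matches. Males who live apart and meet only in the tube tend to keep trading wins through the first week. They seem to need a longer, territorial encounter to sort out their relationships.

On days 1 to 6, run two resident-intruder encounters per group daily, until each pair has met in both home cages. Give each encounter 30 to 60 minutes under dim red light, then return the visitor to his own cage.

Record how long each mouse flees, avoids, curls up or fends upright, and express that as a proportion of both animals' defensive time. The male with the greater proportion will probably rank lower. Don't bet on the heavier mouse or the one that attacks most.

On days 7 to 13, run twelve tube matches per group daily, covering all six pairings and then repeating them in reversed order. Continue longer if the standings have not held for four round robins.

This pattern has not appeared in every lab, so compare your own reversal rate against coin-toss simulations before presenting any ranks.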